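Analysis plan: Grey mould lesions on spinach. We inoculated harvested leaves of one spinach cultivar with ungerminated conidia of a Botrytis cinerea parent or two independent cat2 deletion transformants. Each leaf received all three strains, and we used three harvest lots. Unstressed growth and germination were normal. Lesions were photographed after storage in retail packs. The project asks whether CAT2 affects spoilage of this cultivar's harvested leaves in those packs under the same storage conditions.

The leaves in this assay are the very product that the question concerns, held in the same packs under the same conditions. Detached leaves become misleading when they stand in for infection in general, because a ROS-detoxification mutant can look normal on them and still be impaired on attached leaves of other hosts. That wider claim would call for a host panel and a strain × host test. Here, whatever harvesting does to leaf defences is part of the system we want to measure. We will therefore use the usual single-host comparison.

1. We will measure photographs with strain identities concealed. Sites will be excluded only for recorded handling faults, such as a droplet that ran off the leaf.

2. We will subtract droplet area from infected area at each site. Sites without a spreading lesion will remain in the data as zeros.

3. We will divide each value by the parent's mean for its harvest lot, so that the results read as fractions of parental spoilage.

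4. We will fit relative lesion area with strain as a fixed effect, lot as a block and leaf as a random effect. Sites on one leaf are not independent. We will inspect the residuals before relying on the intervals.

5. We will report the proportion of sites that form lesions for each strain, since establishment and spread can differ.

6. We will compare each transformant with the parent and give 95% confidence intervals adjusted for the two comparisons. Disagreement between transformants will prompt a check of the strains before any effect is assigned to CAT2.

Smaller lesions from both transformants will support a contribution to spoilage. Narrow intervals around the parental value will show that CAT2 has little effect, while wide intervals will be reported as inconclusive. The conclusion will apply to this cultivar under these storage conditions, which fully answers the project's question.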